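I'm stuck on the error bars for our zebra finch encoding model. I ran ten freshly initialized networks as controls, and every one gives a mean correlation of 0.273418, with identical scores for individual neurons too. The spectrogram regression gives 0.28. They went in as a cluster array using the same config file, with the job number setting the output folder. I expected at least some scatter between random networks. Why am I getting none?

Almost certainly all ten jobs used the same random seed, so you built one network ten times. The job number changes the output folder, but probably never reaches the seed in the shared config. Different networks wouldn't match to six decimals.

Set the initialization seed to a base value plus the array index before constructing the model, and search the code for hardcoded seeds that could override it. Keep a separate, fixed seed for the cross-validation splits, so that the scatter reflects only the weights.

Before resubmitting everything, run two jobs and compare checksums of their first-layer weights and extracted features. If the weights still match, the seed is being reset or a checkpoint is loading over them. If the weights differ but the features match, the jobs are reading a shared cache, so put the seed in its filename. If both differ but the scores match, check which files the regression and summary scripts read. Scoring close to the spectrogram's 0.28 is ordinary for a random network.

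For the error bars, report the standard deviation across seeds as initialization variability, which may well be small. To compare against the spectrogram, average each neuron's score over seeds and bootstrap the paired differences, resampling birds and then neurons. With only a few birds, show each one separately too.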